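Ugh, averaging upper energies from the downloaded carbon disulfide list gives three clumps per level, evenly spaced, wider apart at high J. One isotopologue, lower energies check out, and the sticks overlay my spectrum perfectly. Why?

You are most likely grouping by lower-state J. HITRAN-style files give a branch letter and J″, so P(20), Q(20) and R(20) look as though they share a level but actually reach J′ = 19, 20 and 21. The sticks still overlay because plotting them doesn't use the labels.

The quickest test is to colour one level's clumps by branch and measure the gaps. With B about 0.109 cm⁻¹ for CS₂, the possibilities are, likeliest first:

1. Gaps near 2BJ, about 4.5 cm⁻¹ at J = 20, with P lowest and R highest, mean you grouped on J″. Set J′ to J″ − 1 for P, J″ for Q and J″ + 1 for R, then regroup.
2. Gaps twice that size, still sorted by branch, mean you converted to J′ with the signs reversed. Swap the P and R offsets.
3. Clumps that don't sort by branch usually mean different upper states share your grouping key. Include every upper vibrational label, including l and any ranking index, plus upper-state parity.

Any e/f label beside the branch normally belongs to the lower state too. The upper state keeps that label for P and R lines and takes the opposite one for Q lines.

Then recompute E′ as lower energy plus line position, and print the count and range for each group before averaging. The clumps should collapse to within the list's accuracy, typically a few thousandths of a wavenumber or better. Discard the old averages even if they look sensible, since the P and R errors nearly cancel and can hide the mistake.

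If some groups stay split, compare a few raw records with the format description, because a fixed-width slice that is off by one character can drop part of a label. Failing that, plot E′ − BJ′(J′ + 1) against J′(J′ + 1) for each band. Each state should follow a smooth curve, leaving mislabelled lines standing apart. Lines about 2BJ off the curve may have the wrong branch letter in the file itself, and hence the wrong J′. To check, match them to the list's original source by lower state, position and intensity, or see which allowed J′ has a trusted energy equal to your E′. Correct the branch and upper parity before regrouping.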